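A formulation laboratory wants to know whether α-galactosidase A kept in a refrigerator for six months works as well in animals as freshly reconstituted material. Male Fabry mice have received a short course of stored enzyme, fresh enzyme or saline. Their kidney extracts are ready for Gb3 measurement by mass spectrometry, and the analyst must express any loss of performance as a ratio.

Calculate the ratio from non-hydroxylated Gb3, and measure and report the mono- and di-hydroxylated classes separately. This follows from what the kidney stores.

Write untreated Gb3 as N + H, where N has no extra ceramide hydroxyl and H has one or two. Infused enzyme leaves a fraction f of N but nearly all of H, so the treated total is fN + H. If stored and fresh enzyme leave fractions a and b, their totals have the ratio

R = (aN + H)/(bN + H).

As a and b shrink, R approaches one, however much they differ proportionally. H is roughly as large as N, so hypothetical fractions of 0.15 and 0.05 give 1.15/1.05, or about 1.1. Omitting H recovers a/b, which is 3.

To estimate a/b, normalize each species to internal standard and protein, sum the non-hydroxylated species per mouse, and take logarithms. Exponentiate the difference between group means and its confidence limits.

The constancy of H rests on limited evidence, and the practical gain is untested. Check that 100 × treated/saline stays near 100 for both hydroxylated classes.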